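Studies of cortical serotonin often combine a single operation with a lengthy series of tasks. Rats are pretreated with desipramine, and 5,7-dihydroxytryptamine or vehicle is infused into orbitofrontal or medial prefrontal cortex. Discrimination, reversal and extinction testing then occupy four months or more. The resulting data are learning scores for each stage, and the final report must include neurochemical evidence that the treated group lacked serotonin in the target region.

The customary check is to assay the brains after the last task, but by then the entire deficit may have disappeared. Cortical infusion largely spares raphe cell bodies, and serotonin returns, probably as axons regrow. Expect orbitofrontal content to be about a fifth of sham at three weeks and near sham beyond three months. Medial prefrontal content recovers only partly. Verification must therefore coincide with the behavior it is meant to explain.

1. Write out the schedule in weeks since surgery, and place the decisive task early. A null effect on a late task could reflect recovery.
2. Prepare a separate cohort with identical infusions and its own shams. Collect it as the decisive task begins, adding a later collection if the argument requires continued depletion.
3. Base the neurochemical sample size on this cohort. For 80% power at a two-sided alpha of 0.05, rats per group ≈ 16 × (SD/difference)² + 1. Assuming an SD of 30 percentage points, an 80-point deficit requires four, whereas a 10-point remnant would require about 145. Use your own variance and allow for losses.
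4. Measure noradrenaline, dopamine and neighboring cortex as well, comparing raw concentrations with shams. Avoid normalizing to adjacent tissue, since medial prefrontal serotonin can rise after an orbitofrontal lesion.
5. Report any terminal assay as a description of recovery. Normal values justify neither excluding rats nor declaring the surgery a failure.

The extra cohort validates the procedure without confirming each tested animal's lesion. The expected levels are also approximate, since the evidence is sparse, does not define a recovery curve and leaves room for a modest lasting deficit. Pilot the timing when changing dose, region or species.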